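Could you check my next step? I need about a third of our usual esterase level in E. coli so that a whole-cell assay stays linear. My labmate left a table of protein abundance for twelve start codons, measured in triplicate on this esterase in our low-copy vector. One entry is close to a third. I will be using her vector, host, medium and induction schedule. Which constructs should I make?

The natural first move is to take the closest entry in the table and build it, and here you should do just that.

Such lookups go wrong when the numbers come from another gene. A different coding region can alter mRNA folding or offer nearby starts, and codon strengths may then move severalfold or trade places. In that case you would randomize the target's start and screen. Your labmate, however, measured this esterase in the vector and conditions you will use, so her values already include those effects.

Make the variant nearest one third, or recover her stock, and confirm it by sequencing. Grow three independent cultures beside the standard-start parent and an empty-vector control. Check esterase abundance with her assay, then run your whole-cell time course at matched cell density and subtract the empty-vector background. If product accumulates linearly over the interval you need, adopt the construct. If the substrate still runs out too soon, take the next lower entry. A new library would add work without answering anything you need to know.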